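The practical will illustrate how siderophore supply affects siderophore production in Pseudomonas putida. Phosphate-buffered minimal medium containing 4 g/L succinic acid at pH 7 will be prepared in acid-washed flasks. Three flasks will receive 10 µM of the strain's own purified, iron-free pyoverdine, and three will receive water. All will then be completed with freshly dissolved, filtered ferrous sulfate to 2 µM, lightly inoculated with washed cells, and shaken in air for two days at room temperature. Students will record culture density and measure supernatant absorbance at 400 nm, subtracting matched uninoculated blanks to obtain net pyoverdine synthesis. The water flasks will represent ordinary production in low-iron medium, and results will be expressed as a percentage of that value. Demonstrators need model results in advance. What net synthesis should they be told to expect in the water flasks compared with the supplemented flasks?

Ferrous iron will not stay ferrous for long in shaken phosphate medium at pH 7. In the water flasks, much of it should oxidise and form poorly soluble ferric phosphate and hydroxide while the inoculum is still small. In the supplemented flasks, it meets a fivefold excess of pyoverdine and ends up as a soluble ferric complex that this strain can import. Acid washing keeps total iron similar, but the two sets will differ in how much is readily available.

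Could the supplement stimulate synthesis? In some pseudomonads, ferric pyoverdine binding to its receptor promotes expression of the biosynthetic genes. Whether that shows up as an increase depends on how much the water flasks make, and solubility alone cannot tell me. Here I have to rely on the limited experimental evidence for this organism. With 2 µM ferric chloride, untreated cultures produce abundantly, but with freshly dissolved ferrous sulfate at the same concentration they can grow for two days in air and produce almost nothing. Why the salts differ despite oxidation is unresolved. Cultures given 10 µM of their own pyoverdine make roughly another 15 to 20 µM with either salt.

This practical uses fresh ferrous sulfate, so the model results should show net synthesis near zero in the water flasks and clearly higher synthesis with the supplement. I would drop the description of the controls as ordinary low-iron production, and replace the percentages with blank-corrected values, since dividing by almost nothing would give wild answers.

The pattern may not hold in every strain, which makes one trial run worthwhile. If the water cultures turn strongly yellow-green in that trial, I would titrate the ferrous sulfate to the lowest concentration that represses them before the class.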